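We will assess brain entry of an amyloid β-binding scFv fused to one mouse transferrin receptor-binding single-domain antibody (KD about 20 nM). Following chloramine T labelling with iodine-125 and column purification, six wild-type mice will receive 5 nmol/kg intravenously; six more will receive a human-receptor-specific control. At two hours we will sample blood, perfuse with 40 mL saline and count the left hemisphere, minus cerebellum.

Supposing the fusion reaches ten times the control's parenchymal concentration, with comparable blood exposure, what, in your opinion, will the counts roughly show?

The counter sees iodine wherever it sits, so let's ask what each step does to the link between iodine and delivered protein. Chloramine T iodinates tyrosines and can oxidise methionines, which could weaken binding. Mild trace labelling usually preserves it, though, and we would have to inactivate most of the tracer to erase a tenfold advantage. Nothing here points to such sensitivity.

Next, saline removes blood but leaves protein bound to or inside the endothelium. Could we mostly be counting vessels? They would have to hold more than the whole parenchyma does. That happens with very tight or bivalent receptor binders, but we have one binding domain at about 20 nM, a low dose and two hours for transport, which favour release. We are also supposing real parenchymal entry. If, for illustration, a fifth to a third of the fusion's counts were vascular, tenfold would become roughly twelve- to fifteenfold, with the same interpretation.

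Finally, the column removes free iodide before injection, but metabolism makes more. That iodide and any residual blood add background, which matters most for the low control signal and pulls the ratio down. However, iodide enters brain poorly, and 40 mL is roughly twenty blood volumes of washout, so we expect some compression with the groups still well separated.

We should therefore see roughly ten times the control's dose-normalised counts per gram, mostly reflecting real brain entry. Capillary depletion on the spare hemisphere would refine the parenchymal share, but is unlikely to overturn that reading.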